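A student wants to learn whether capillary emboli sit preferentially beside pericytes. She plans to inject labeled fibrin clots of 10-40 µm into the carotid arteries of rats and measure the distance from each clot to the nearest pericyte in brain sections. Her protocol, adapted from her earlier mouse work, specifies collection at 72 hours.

She should sample within the first hours and co-inject differently colored polystyrene beads.

1. Why abandon 72 hours? Small fibrin clots can disappear from both vessels and parenchyma within a day in rats, despite lasting days in mice.

2. What do the beads add? They do not degrade, so they verify delivery when fibrin is missing and can themselves be followed for days.

3. How should she choose the hour? Because the evidence is sparse, she should pilot 0, 1, 3, 6 and 24 hours and pick a time with enough clots to measure.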